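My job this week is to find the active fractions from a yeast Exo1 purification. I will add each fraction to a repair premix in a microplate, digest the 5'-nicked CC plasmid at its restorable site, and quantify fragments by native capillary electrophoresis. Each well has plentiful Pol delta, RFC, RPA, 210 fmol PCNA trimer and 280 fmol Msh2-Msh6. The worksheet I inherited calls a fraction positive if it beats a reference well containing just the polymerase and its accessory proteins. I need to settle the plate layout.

Cut DNA can come from two processes here. Exo1 can excise the mispaired stretch for resynthesis, or Pol delta can push the nicked strand aside and copy past the mispair. The reference well reports the second process, but my sample wells will hardly support it. Msh2-Msh6 blocks displacement through its PCNA interaction, independently of mispair binding, and 280/210 puts me near the 1.3-fold ratio where little survives.

Inactive fractions should therefore fall far below that reference, and active ones should climb back from almost zero. Even a good fraction need not overtake it, so the worksheet could make me throw away enzyme.

I will score fractions against full premix plus column buffer. I will also include the polymerase reference, known Exo1 with and without Msh2-Msh6, and a nuclease-free well with PCNA in excess. Recovery in that last well will confirm suppression under my conditions.

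Displacement product should have one delayed, flap-bearing fragment, though I must check that the capillary resolves it. I will log total cutting separately and pool fractions by their yield of normally sized product.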